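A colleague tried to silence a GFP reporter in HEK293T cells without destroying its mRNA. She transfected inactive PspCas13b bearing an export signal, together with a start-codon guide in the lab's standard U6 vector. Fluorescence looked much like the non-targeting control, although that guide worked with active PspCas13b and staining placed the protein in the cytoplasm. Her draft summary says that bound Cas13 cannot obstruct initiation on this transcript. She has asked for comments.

Accepting that summary would blame the protein for what may be a shortage of guide. Staining located Cas13, but U6 guides mostly remain in the nucleus wherever the protein goes. Successful cleavage does not settle the matter, because a cut is permanent while a blocker must stay bound. With U6, anything from partial repression to none is expected.

She should keep her protein and spacer and rebuild the guide plasmid so that its product is capped and exported. After about 400 bp of human U1 promoter, the transcript should begin with adenosine and continue with the 30-nucleotide spacer and direct repeat. These replace the whole snRNA, leaving no stem-loop 4 and no Sm site to draw the guide back into the nucleus. The native downstream stretch of about ten nucleotides and the U1 3′ box complete the cassette.

She should then run U1 and U6 together, each with its own non-targeting guide. The improvement varies by reporter. If she checks export by RNA FISH, Cas13 must be present, because free U1 guides appear unstable.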